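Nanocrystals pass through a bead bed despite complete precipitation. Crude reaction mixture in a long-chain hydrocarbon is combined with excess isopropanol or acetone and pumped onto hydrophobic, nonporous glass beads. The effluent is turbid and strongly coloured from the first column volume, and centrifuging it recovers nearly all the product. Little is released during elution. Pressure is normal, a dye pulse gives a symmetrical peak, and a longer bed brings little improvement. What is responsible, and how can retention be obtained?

The complete precipitation is itself the most likely cause. Hydrophobic beads retain nanocrystals within a film of the crude's own oil. Excess isopropanol or acetone dissolves that oil, leaving aggregates that adhere poorly and pass between the beads. The centrifugation result excludes insufficient antisolvent, and the dye peak argues against channelling.

Load instead with methanol, which leaves the oil as a separate phase that wets the beads. Equilibrate with methanol, then feed it together with crude amounting to about 5 to 8% of the bed volume. Wash with about two elution volumes of methanol, one being the volume that fully clears your dye pulse. Follow with half an elution volume of ethanol, which extracts oil and ligand more strongly, stopping early if colour escapes. Elute with toluene or hexane. Increase the load gradually, because nonporous beads have little capacity.

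Wetting depends on the formulation, so first confirm it by shaking a little crude with beads and methanol. Colour that coats the beads and then elutes in toluene supports the diagnosis. If it stays in loose droplets, suspect overloading, poor wetting or a damaged coating. Prewet with degassed isopropanol, exchange it fully for methanol, and replace the beads if water soaks into a clean, dry sample.

If precipitation is unavoidable, collect the aggregates on a Celite pad or PTFE membrane and dissolve them off after washing.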